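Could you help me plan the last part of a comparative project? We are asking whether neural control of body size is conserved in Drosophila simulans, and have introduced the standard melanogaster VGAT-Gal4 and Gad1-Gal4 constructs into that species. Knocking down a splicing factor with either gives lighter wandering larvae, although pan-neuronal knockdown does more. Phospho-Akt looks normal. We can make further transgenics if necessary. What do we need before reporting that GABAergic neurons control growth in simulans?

Test the insulin-producing cells (IPCs) separately, and remove them from any driver pattern that includes them. In melanogaster larvae, your two drivers label different populations, each only partly GABA-positive, and VGAT-Gal4 also labels the growth-regulating IPCs. Two light genotypes could therefore reflect two different sites of action. Those patterns may not carry over to simulans, so begin at the microscope.

1. Cross both drivers to a reporter and stain for Ilp2 and GABA, including the age when the growth curves separate. Confirm that the Ilp2 antibody works in your species by looking for about seven cells per brain hemisphere.
2. Introduce Ilp2-Gal4 and repeat the knockdown, weighing males and females separately. Lighter larvae implicate the IPCs, but check for weak driver activity in the nerve cord. Do this despite your normal phospho-Akt, because IPCs seem able to affect size independently of insulin-like peptides.
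3. For every driver that labels IPCs, combine the driver and hairpin with Ilp2-LexA and LexAop-Gal80, which block Gal4 in those cells. This is the decisive experiment. Measure the deficit against matched controls with and without the block. A deficit that disappears implicates IPCs, one that shrinks suggests several sites, and one that persists unchanged points to other cells.
4. Confirm that the IPCs regain the splicing factor or lose the reporter. Allow for incomplete protection in roughly one larva in five, and measure your own rate, since leftover knockdown can resemble a second site.
5. If Ilp2-Gal4 and Gad1-Gal4 each produce part of the deficit, put them in the same animal. A larger effect approaching your pan-neuronal result supports additive contributions.

Name the cells by their driver in the paper. Even with IPCs excluded, other GABA-negative neurons remain candidates, so the word "GABAergic" needs an intersectional experiment validated by GABA staining.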